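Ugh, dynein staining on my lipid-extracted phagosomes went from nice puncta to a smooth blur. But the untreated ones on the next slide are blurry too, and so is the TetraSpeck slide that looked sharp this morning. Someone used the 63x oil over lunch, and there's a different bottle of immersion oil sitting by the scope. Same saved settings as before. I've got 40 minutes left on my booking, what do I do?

It's most likely the wrong oil, or two oils mixed on the lens. The blurry TetraSpeck slide points to the optics, so your samples are probably fine.

Lower the objective, lift off the oil with lens tissue, then wipe with fresh tissue and the facility's approved cleaner, one pass per piece. Clean the TetraSpeck coverslip too, since it now carries the same oil. Add one bubble-free drop of the oil specified for that objective and look at the beads. This should take five minutes.

If they're sharp, clean your sample coverslips gently and carry on. Take treated and untreated images in pairs so you have a usable comparison whenever time runs out, and retake anything from after lunch.

If they're still blurry, check whether the correction collar or iris was moved, if the lens has one, as saved settings won't restore those. Then confirm that the slide sits flat, the spring-loaded tip isn't locked back, and the pinhole reads about 1 Airy unit.

With no improvement after ten minutes, try the beads on another objective. If that's sharp and has enough resolution for your puncta, image both conditions with it. Otherwise, store the slides dark at 4 °C, where fixed samples will keep for days, and ask to rebook. Either way, tell the facility manager about the bottle.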